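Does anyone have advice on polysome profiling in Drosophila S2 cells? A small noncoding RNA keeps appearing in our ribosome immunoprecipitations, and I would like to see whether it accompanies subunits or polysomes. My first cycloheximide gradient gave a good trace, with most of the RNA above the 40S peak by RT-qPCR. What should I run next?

The usual next move is gentler lysis or a trace of formaldehyde, but a labile RNA can detach despite either. Try 2% formaldehyde on intact cells for 10 minutes at room temperature, add glycine, wash, and sonicate in lysis buffer on ice. Cross-linked polysomes will survive.

Since this dose comes from another system, bracket it with 0, 0.5, 1% and something above 2%. Follow the proportion of your RNA sedimenting at or beyond 40S. Go up until it stops rising, staying below doses that spoil lysis. Broadened peaks alone are no reason to retreat.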